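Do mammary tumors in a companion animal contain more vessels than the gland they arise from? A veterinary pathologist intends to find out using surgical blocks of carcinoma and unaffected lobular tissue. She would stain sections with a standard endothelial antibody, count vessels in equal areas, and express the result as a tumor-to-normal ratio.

Every stained count equals the true count times the fraction detected. Writing m for the fraction missed gives:

Measured ratio = true ratio × (1 − m tumor) / (1 − m normal).

The errors cancel only when both tissues lose the same share. In human breast, lobular capillaries can display CD36 without detectable CD31, while invasive carcinoma vessels display CD31, so a CD31 count can inflate the ratio. Human results vary by laboratory. Her species may show the same imbalance.

To obtain m, she should co-stain a few sections of each tissue for CD31, CD36 and laminin with antibodies validated for the species, including a more sensitive CD31 run. A CD36-only profile counts when it has a laminin sheath together with a lumen, single-file red cells or a link to a CD31-positive vessel. Taking the two markers to reveal all vessels, m is the CD36-only count divided by the total.

Where a CD31 protocol misses almost nothing, she should use it throughout. Where vessels remain missed, she should first try counting validated vessels positive for either marker.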